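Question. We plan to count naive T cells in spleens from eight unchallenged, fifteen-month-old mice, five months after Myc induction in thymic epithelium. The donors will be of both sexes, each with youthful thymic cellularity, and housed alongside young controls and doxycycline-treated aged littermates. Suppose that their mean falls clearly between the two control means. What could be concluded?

Model answer. An intermediate average can conceal a full response in some members and none in others. In neurons, similarly, kinase activation near the membrane barely registers in whole-cell extracts, probably because unaffected kinase swamps it. Myc induction invites this error, as only about a third of mice regrow the thymus despite equal reporter expression. Ordinarily one induces at least threefold extra and separates the animals by calibrated ultrasound.

That distortion, however, requires mice without regrowth in the group, and every donor here has a thymus of youthful cellularity. The mean can therefore be read as usual, without further sorting. In induced mice with regrown thymi, splenic naive T cells have, on average, partly recovered by five months.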